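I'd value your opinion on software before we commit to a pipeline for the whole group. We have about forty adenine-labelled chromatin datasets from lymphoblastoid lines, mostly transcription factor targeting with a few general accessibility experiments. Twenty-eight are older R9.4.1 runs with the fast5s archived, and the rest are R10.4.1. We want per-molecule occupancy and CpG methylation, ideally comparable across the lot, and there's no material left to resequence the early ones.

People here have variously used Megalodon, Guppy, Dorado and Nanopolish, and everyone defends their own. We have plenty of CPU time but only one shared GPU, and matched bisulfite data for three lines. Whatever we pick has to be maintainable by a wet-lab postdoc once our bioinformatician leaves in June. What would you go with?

I'd use Dorado for R10.4.1, and Nanopolish for CpGs plus nanoHiMe for 6mA on R9.4.1. Megalodon's all-context model reports both marks, but its CpG calls deteriorate near 6mA, exactly where your factors bind. Nanopolish and nanoHiMe tolerate the labelling much better and run on CPUs. Dorado has no R9 adenine model, and Guppy is retired, so freeze the R9 tools in a container.

1. Process the 28 older runs once, before June, starting from Guppy high-accuracy basecalls aligned with minimap2. Call 6mA in roughly 50-bp windows and join it to the CpG calls by read and position. Time one run now, since the GPU may be your bottleneck.
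2. Call the R10 runs with pinned Dorado sup, 6mA and CpG models, or hac if GPU time is tight. Check sampling rates first, because 4 kHz runs need older models. Use modkit to export the modBAM calls into per-read tables matching the R9 ones.
3. Set thresholds separately for each chemistry, using untreated or IgG controls where available. Score occupancy over the same windows relative to background.
4. Validate both chemistries' CpG calls against your bisulfite data, stratified by local adenine labelling. Check mean signed differences as well as correlations, since genome-wide agreement can hide errors at binding sites. If bias remains, exclude CpGs within about five bases of an adenine.

The chemistries won't be directly interchangeable, so compare effects within each and include chemistry as a batch term. If you still have material from a later sample and a usable R9 flow cell, running it on both would provide a bridge.

Wrap this in one small Snakemake workflow, keep the raw signal, and have the postdoc run a dataset unaided by May.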